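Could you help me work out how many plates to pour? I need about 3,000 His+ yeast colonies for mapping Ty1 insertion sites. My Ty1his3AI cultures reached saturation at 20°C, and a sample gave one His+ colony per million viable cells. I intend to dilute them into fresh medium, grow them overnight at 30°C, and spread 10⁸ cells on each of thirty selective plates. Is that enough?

Thirty plates will probably leave you short. Growth at 30°C suppresses new events, but the existing His+ fraction falls as the cells double.

The best plan is to drop the overnight step. Grow large, independent cultures at 20°C from 5,000 cells/mL to a common mid-exponential density, around 10⁷ cells/mL, and plate at once. Gain cells through volume, since waiting for early stationary phase can cut apparent rates by a factor of about six.

If you must regrow your present cultures, calibrate the loss first:

1. Measure the His+ frequency before (f0) and after (f1) a small regrowth.
2. Calculate g = log2(final/initial viable density) from colony counts. Many stationary cells never restart, so the dilution understates the survivors' doublings.
3. Calculate retention per doubling as w = (f1/f0)^(1/g).
4. For a similar regrowth of G doublings, plate 3,000/(f0 × w^G) cells.

Without a calibration, plate batches of 3 × 10⁹, 9 × 10⁹ and 3 × 10¹⁰ cells. These are only practical brackets. Regrowth also multiplies siblings, so expect fewer distinct insertions than colonies.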